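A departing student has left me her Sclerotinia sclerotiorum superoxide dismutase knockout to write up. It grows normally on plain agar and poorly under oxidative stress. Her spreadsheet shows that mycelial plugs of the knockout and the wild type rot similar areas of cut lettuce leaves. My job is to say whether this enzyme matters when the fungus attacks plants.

Cut lettuce might be too forgiving. Detached leaves can mask such defects in Botrytis, although that evidence is thin and I must pilot the idea here. I'll inoculate both strains concurrently on lettuce and attached bean and Arabidopsis, normalise to wild type per host and run, and test the strain × host interaction. Next I'll compare knockout/wild-type lesion ratios on burst-impaired and normal Arabidopsis. If the first divided by the second is convincingly above one, host ROS are implicated. For now, I can only write "no defect detected on cut lettuce".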